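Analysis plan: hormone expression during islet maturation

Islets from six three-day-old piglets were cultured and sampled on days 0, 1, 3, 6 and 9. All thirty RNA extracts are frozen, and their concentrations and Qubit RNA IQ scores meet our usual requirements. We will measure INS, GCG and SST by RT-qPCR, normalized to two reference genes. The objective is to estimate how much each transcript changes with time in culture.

Eligibility will depend on Bioanalyzer RNA integrity number (RIN), because IQ can pass badly fragmented RNA that barely amplifies. Days 0 and 1, when RIN of roughly 2 to 3 is expected, will count as degraded until cleared, since a damaged baseline could mimic maturation. We will exclude extracts below 5, flag those between 5 and 7, and require comparable RIN across days. If both early harvests fail, day 3 becomes the baseline, provided it passes. Because IQ has been little tested here, we will also plot it against RIN and reference-gene Ct.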